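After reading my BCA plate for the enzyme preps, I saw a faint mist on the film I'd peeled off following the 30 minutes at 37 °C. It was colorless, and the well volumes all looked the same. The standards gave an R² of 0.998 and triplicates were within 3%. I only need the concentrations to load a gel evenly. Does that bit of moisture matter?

No, that mist is ordinary condensation from incubating at 37 °C, and it represents very little water. Your standards went through the same incubation, and the even volumes, good curve and tight triplicates show that the assay is more than precise enough for loading a gel.

Use the concentrations as they are, remembering any dilution factor. For Coomassie staining, about 2 to 5 µg per lane suits purified enzyme, and 10 to 20 µg suits crude lysate. Bring the preps to the same concentration before adding sample buffer, and you can load the same volume in every lane.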